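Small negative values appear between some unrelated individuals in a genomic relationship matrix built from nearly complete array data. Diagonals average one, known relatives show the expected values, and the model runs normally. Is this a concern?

No, small negative values are expected. Genotypes are centered on allele frequencies, usually those of the sample itself, so relationships are measured against the population average. A negative entry simply means that two individuals are less alike than an average pair.

With sample frequencies, each row sums to zero, so the positive diagonals and family relationships must be balanced by negative entries. With diagonals averaging one, the off-diagonals average about -1/(n - 1) for n individuals.

Use the matrix as it is. Setting the negatives to zero discards information and can make it invalid as a covariance matrix. If you later combine it with pedigree relationships in a single-step analysis, put the two on the same base first, but your present model needs no adjustment.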